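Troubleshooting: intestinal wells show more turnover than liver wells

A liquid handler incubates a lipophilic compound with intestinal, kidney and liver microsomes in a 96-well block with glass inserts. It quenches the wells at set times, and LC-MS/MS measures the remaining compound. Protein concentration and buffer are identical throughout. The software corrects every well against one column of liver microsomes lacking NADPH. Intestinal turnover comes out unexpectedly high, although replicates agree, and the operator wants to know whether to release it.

Hold the result. Hydrophobic compounds disappear without being metabolized, and this loss can differ between preparations by tens of percentage points, even in glass at equal protein. Subtracting the liver column could have created all the apparent intestinal turnover. For intestine and kidney, release only the percentage of parent recovered, marked "fraction metabolized undetermined." Do not attach a provisional estimate.

Reprogram the run as follows.

1. Give each tissue wells with and without NADPH, and include microsome-free blanks. If you add recombinant enzymes, test non-expressing host microsomes with NADPH too.
2. Measure parent at zero and at every sampling time. Compare it with the amount dispensed to catch immediate loss, and record both measured and nominal concentrations.
3. Limit contact with plastic tips and collection plates, and extract all wells identically. An equal volume of acetonitrile does not guarantee full recovery.
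4. For each tissue, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Mark differences within replicate scatter as unresolved.
5. If background loss or scatter rivals depletion, rely on metabolites quantified against authentic standards. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Check the stock for metabolite impurities, and treat conversion as a lower bound because products can be missed or adsorbed.
6. Schedule early samples, and compare rates only while product rises linearly in each tissue.
7. Check that products roughly match depletion, and report any large gap as unexplained loss.

Surface adsorption is a suspected cause of the background, but evidence on why preparations differ is thin, and no general correction factor exists. Your new control wells will show how your compound behaves. Depletion is usable wherever it clearly exceeds reproducible loss in that tissue's controls. Return to a single control column only after demonstrating equal recovery across tissues.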